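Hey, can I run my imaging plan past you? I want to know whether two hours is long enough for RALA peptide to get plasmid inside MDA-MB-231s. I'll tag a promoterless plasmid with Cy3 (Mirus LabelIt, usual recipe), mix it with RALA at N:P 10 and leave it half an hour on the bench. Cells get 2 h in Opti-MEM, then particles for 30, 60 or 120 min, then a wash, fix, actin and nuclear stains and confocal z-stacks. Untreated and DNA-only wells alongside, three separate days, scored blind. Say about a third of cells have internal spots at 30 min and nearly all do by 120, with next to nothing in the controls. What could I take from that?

I'll follow the Cy3, since that is what gets counted. It starts covalently attached to the plasmid, and cleanup should remove unreacted dye. Leftover dye or naked DNA entering cells would show in your DNA-only wells, which are nearly empty.

Next it is packed by RALA, and I wonder whether the label changes the particles. Usual labelling puts roughly one dye on every few dozen base pairs and leaves the phosphates intact, while N:P 10 supplies a large excess of positive charge. Modest size changes are possible, but turning a particle that cannot enter into one that reaches nearly every cell is implausible.

Washing then removes free particles but leaves some stuck to the membrane. These could look internal at thin cell edges, but orthogonal views against cortical actin in the thicker cell body should separate most of them. Once inside, the dye may remain in endosomes and can outlast the DNA carrying it.

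I would conclude that two hours is enough for RALA to bring plasmid into nearly all of these cells, with uptake under way by 30 minutes. That establishes internalisation, while endosomal escape, intact nuclear delivery and expression would need a separate readout, such as a reporter plasmid.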